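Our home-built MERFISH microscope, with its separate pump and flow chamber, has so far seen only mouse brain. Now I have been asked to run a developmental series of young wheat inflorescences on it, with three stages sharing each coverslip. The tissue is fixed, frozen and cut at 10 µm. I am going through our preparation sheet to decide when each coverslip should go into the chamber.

Good transcript images can come from wheat sections that remain visible after clearing. The residue is probably cell wall, which neither protease nor detergent removes, whatever microscope follows. Our brain rule of digesting until transparent could therefore fail the whole series.

I am replacing it with a timer and fluorescence checks. Ahead of hybridization, I will record each stage at 10× in the DAPI channel, photobleach under 70% ethanol for 3–8 hours, and reimage at the same power and exposure. Stubborn background calls for the upper end of that range.

Following hybridization and embedding, proteinase K clearing lasts one day at 47 °C. Coverslips then wait their turn for one to four days at 37 °C in clearing buffer with the enzyme omitted.

Each gets another autofluorescence check on its imaging day, plus 3 hours of bleaching if still bright. It enters the chamber once that background has declined, DAPI and PolyT staining has worked, and nuclei are easy to pick out.

The schedule rests on limited MERSCOPE experience, so I will decode one coverslip first and examine blanks and known markers to learn what background our optics tolerate.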